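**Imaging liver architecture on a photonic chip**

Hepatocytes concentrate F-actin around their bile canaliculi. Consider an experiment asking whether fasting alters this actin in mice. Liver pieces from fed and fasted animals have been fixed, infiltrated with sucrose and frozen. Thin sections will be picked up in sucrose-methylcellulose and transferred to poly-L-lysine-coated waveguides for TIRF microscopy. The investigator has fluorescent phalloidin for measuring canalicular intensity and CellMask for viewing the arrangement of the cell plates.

The most important decision is to keep these reagents on different chips carrying adjacent sections. Although applying both to one section is convenient, it creates compact, brilliant spots that can exaggerate actin measurements. These occur with both Atto647N and Atto565 phalloidin and are absent when the membrane dye is omitted, which implicates the combination.

First remove the pickup medium, which masks binding sites, by washing three times for 10 minutes in PBS at 37 °C. Apply phalloidin (about 1:100 in PBS) to one chip and CellMask (1:2,000) to the other for 15 minutes at room temperature. After two 5-minute washes, add Sytox Green (1:500) to each for 10 minutes, wash twice more and mount. The nuclei allow regions to be matched, although fine colocalization is not possible.

CellMask also adheres to the waveguide. Before recording membranes, send excitation light through the guide until the background beside the tissue is steady.

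The spots have been described only qualitatively, and their mechanism is unknown. A co-stained control, imaged exactly like the actin chip, tests the explanation in a given preparation.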